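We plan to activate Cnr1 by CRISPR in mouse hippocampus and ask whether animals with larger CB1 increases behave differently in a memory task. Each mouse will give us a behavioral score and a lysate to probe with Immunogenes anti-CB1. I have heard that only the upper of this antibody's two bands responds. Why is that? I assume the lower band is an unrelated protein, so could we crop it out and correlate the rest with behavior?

In well-transduced hippocampus, the upper band, near 45 kDa, almost doubles, and the dominant band near 33 kDa shows no clear change. Cortical cultures show the same split, with a rise of about two- to fivefold. Results do differ from lab to lab, so you should check your own tissue.

The reason is unknown. The bands could be glycosylation or splice variants of CB1. An unrelated protein is less likely, since both seem to disappear in knockout brain, although that evidence is thin and you could test it with knockout lysate. Even a clean knockout result would show only that a band needs the gene, and not that it follows increased expression.

Keep both bands, but don't add them, because the steady one would dilute the differences you want to relate to memory. Proceed as follows.

1. Dissect the transduced region consistently, and confirm that Cnr1 mRNA is higher than in control mice.
2. Blot twofold serial dilutions of activated and control lysates. Find the linear range of each band, because a saturated band can look unchanged when it is not.
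3. Run all the animals under those conditions, with controls on every gel.
4. Measure the two bands individually and divide each by β-actin from the same lane.
5. Divide each normalized value by the control mean for that band. Every mouse now has a 45 kDa and a 33 kDa fold change, and both belong in the report. Don't call the upper value total CB1, as it could overstate that increase.
6. If only one band has risen, confirm the increase with a second antibody or with agonist responses in slices.

If neither band rises, try another antibody before attempting the correlation. If the upper band rises and the increase is confirmed, use its fold change as your first predictor of memory score.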